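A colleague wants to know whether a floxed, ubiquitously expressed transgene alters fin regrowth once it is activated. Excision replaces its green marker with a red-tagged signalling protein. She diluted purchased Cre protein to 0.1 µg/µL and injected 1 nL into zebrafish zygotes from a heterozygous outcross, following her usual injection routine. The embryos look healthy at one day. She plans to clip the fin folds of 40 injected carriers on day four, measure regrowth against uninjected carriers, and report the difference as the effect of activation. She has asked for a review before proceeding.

The regrowth comparison depends on the transgene having been switched on, and in these fish it probably has not been. She delivered 0.1 ng, a dose of TAT-Cre protein that gives no visible recombination. Such amounts suit many mRNAs, probably because a message is translated over and over, while protein gets no resupply. She risks comparing two inactive groups and concluding that the transgene does nothing.

She should repeat the injections with ten times as much protein, about 1 ng. Concentration in µg/µL equals dose in ng divided by volume in nL, so her needle should hold 1 µg/µL. She should read the mass concentration of her lot and dilute it in ultrapure water on ice on the morning of use. Any doubt should push her towards 2 ng, since 0.5 ng produces mostly mosaics. A dose of 10 ng gives essentially complete conversion but costs about half the embryos.

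The number of carriers required is larvae wanted ÷ (healthy fraction × fully converted fraction). With about two thirds usable, 40 larvae require around 60 carriers. Injecting 80 leaves a margin, and her cross therefore calls for 160 eggs, plus uninjected and mock-injected siblings. The drop must enter the cell at the one-cell stage, because protein left within the chorion does not convert the embryo.

Before clipping on day four, she should examine all groups in both channels and admit only evenly red, green-free larvae to the activated group. Mosaics could dilute a real effect. Healthy but mostly mosaic clutches call for double the dose, while deaths and deformities clearly above control levels call for less. Mock-injected carriers make the better regrowth comparison.

The dose is supported by only one lot and one fluorescent reporter, and the onset of toxicity between 1 and 10 ng is unknown. For her locus, a pilot at 0.5, 1, 2 and 5 ng would identify the best yield.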